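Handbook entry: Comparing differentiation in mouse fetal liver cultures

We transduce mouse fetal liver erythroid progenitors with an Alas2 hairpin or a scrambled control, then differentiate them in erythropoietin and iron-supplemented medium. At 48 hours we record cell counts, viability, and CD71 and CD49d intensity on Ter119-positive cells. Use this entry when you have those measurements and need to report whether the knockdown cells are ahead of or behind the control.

1. **Leave the direction open until you have slides.** Alas2 knockdown restricts heme synthesis and can leave iron unused. In heme-deficient, iron-loaded erythroblasts, CD71 and CD49d can both be low although the cells are less mature. One disturbance may move both markers, so CD49d cannot confirm CD71. Replicates repeat the bias, and counts and viability may look normal.

2. **Stage coded May-Grünwald-Giemsa cytospins.** Compare the proportions of proerythroblasts and basophilic, polychromatic and orthochromatic erythroblasts, and let these set your conclusion. Judge mainly by nuclear condensation and cell size, because heme shortage changes cytoplasmic color.

3. **Assess iron with Prussian blue and a labile iron probe.** Compare medium with and without 100 µM sodium ferrous citrate. A ring sideroblast has at least five granules around at least one-third of the nucleus. Unchanged transferrin receptor mRNA does not rule out loading.

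4. **Rescue and restage.** Add 1 mM 5-aminolevulinic acid, the enzyme's product, during differentiation, checking that your cells tolerate it. Morphology is imperfect and needs this check. More heme, more late forms and fewer rings, if any were present, support a defect caused by heme shortage. Heme and globin alone cannot give the stage, since the knockdown lowers them anyway.

5. **Harvest controls earlier for each downstream assay.** Choose a time when they look no more mature than the knockdown. A deficit that persists is unlikely to reflect delay alone. Sorting on CD71 or CD49d could pair different stages.

6. **Report both readouts and any disagreement.** Without slides, give the intensities and state that they may not track maturation here. Claims about rate need a time course.

The evidence for this reversal is narrow and comes from human cells, so check markers against slides in your mouse cultures. Iron's causal role is unproven, and no correction factor exists. Marker staging remains suitable for unperturbed cells.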